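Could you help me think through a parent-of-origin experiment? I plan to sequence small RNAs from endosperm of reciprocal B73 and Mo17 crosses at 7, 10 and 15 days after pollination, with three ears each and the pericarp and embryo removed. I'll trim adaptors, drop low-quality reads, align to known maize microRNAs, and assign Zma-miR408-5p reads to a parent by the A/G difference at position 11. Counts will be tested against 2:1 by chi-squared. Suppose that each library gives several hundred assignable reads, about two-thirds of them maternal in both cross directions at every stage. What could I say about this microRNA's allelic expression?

Consider what a miR408-5p molecule goes through. It is made in endosperm carrying two maternal genomes and one paternal genome, then waits through dissection until freezing or lysis. It may decay a little, but nothing on the mature RNA marks its parental origin, so the wait should scarcely alter the ratio. It could be joined by molecules from residual maternal tissue, especially at 7 days. Those would have to conceal a paternal excess by just the right amount at all three stages, which is implausible with the pericarp removed and the endosperm growing so much.

Next it meets ligases, reverse transcriptase and the aligner, any of which could favour A or G at position 11. That preference follows sequence, however, and your reciprocal crosses swap which sequence is maternal. A twofold advantage for the B73 version would give 80% maternal reads with B73 as mother and 50% with Mo17 as mother. Finding about 67% in both directions leaves little room for such a bias.

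You can say that miR408-5p is expressed from both alleles in proportion to genome dosage, with no evidence of imprinting or an appreciable strain preference at 7, 10 or 15 days. Several hundred reads give a sampling margin of roughly five percentage points per library, so a subtle skew remains possible, but strong imprinting in the endosperm as a whole is excluded.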